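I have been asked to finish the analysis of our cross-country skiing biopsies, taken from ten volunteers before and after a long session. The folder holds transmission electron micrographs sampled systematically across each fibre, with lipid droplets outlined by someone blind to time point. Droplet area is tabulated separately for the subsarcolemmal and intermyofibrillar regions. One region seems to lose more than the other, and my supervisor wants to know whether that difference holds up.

Would the measurement itself favour one region? That worries me when lipid is mapped with Oil Red O, which shifts signal towards the fibre edge and can conceal central depletion. These droplets were outlined directly on electron micrographs, so that dye plays no part and I have no reason to restain anything. I will go ahead as usual, expressing droplet area as a percentage of each region's area and testing the region-by-time interaction with volunteer as a random effect. If the difference holds, I will report it as regional depletion.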